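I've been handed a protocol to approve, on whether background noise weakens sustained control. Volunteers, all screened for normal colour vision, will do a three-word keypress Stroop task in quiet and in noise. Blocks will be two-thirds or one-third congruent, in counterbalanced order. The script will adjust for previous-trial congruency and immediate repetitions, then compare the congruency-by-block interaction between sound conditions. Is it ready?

Red–green confusion is the obvious concern, but the screening deals with that.

What holds me up is that the outcome is a composite, interpreted as one ability. When something else adds to such a score, conditions rich in it appear more able. In dopamine transporter imaging, template scaling can raise binding estimates simply because a patient's head is small.

My equivalent is the speed gained when a word needs its previous response again. These proportions turn about half of that gain into an interaction. If noise merely weakened this memory, I would report weakened control.

The script needs changing, because a word can retrieve its own last response several trials later, and that alone can generate the effect. Reports from other labs are mixed, so I'll test it here. Before filtering, I'll find each word's latest occurrence per participant and block, and code response match as ±0.5. I'll drop first appearances and trials with errors at the current, previous or retrieved trial. Then I'll add match and its interaction with noise, and see whether any block effect remains for noise to weaken.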